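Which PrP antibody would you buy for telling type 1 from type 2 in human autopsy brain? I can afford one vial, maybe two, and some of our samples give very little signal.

Buy 3F4. It detects both types after proteinase K digestion, and you distinguish them by the unglycosylated band, at about 21 kDa for type 1 and 19 kDa for type 2. Start around 0.1 to 0.2 µg/ml overnight at 4 °C, using a long 15% gel with both standards alongside.

The second vial depends on the difficulty:

1. I'd usually choose 12B2. Its epitope survives digestion in type 1 but is lost in type 2, so it helps with ambiguous sizes and mixtures. Incompletely digested type 2 also reacts, and a blank lane only supports type 2 if 3F4 shows adequate signal.
2. Choose 1E4 instead if you suspect the weak cases are type 2 or variably protease-sensitive prionopathy, where it can detect fragments that 3F4 shows poorly. It favours type 2 without being strictly specific, so you still need band size. If you cut proteinase K to 5 to 10 µg/ml to gain signal, type 1 may also show a 19 kDa band with 1E4, so type only at doses where both standards read correctly, normally 50 µg/ml or more.

For faint samples, more material will probably help more than another antibody. Load 0.5 to 1 mg tissue equivalent, use a high-sensitivity chemiluminescent substrate and try another brain region. If that falls short, concentrate 200 to 500 µl of 10% homogenate by sodium phosphotungstate precipitation. Treat the standards identically, since preparation can shift migration, and assign a type only when the unglycosylated band is visible.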